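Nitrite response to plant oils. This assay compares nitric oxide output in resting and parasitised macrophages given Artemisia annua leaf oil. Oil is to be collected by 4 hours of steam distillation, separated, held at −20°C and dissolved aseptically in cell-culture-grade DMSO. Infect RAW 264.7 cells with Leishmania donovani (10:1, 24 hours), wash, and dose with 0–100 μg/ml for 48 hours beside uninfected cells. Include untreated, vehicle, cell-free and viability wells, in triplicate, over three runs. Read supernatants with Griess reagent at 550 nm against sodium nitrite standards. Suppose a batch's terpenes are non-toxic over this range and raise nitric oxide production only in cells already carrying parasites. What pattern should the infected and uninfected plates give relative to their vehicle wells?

The infected plates should show nitrite rising above their vehicle wells as the oil concentration increases, possibly levelling off at the higher doses. The uninfected plates should stay at their vehicle level across the whole range from 0 to 100 μg/ml. Viability should remain close to that of the vehicle wells in both sets.

Nitric oxide is short-lived, but some of it oxidises to nitrite, which accumulates in the medium over the 48 hours and forms the pink dye measured in the Griess reaction. Resting RAW 264.7 cells express little inducible nitric oxide synthase, so their readings will be low, often near the detection limit. Leishmania donovani alone is a poor stimulus and tends to suppress macrophage activation, so the infected vehicle wells will probably also be low. The two baselines need not match, which is why each plate is compared with its own vehicle wells. Since the terpenes act only on parasitised cells, only the infected curve climbs, and without toxicity there is no loss of cells to pull it down at the top dose.

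Endotoxin is a natural thought whenever a plant product raises macrophage nitrite. To produce a false dose response, however, it would have to arrive with the oil in an active amount. Lipopolysaccharide is not volatile and stays behind during steam distillation, and the separated oil is then frozen and dissolved aseptically in clean solvent. Any trace in the medium or serum is shared by the vehicle wells. RAW 264.7 cells also respond readily to endotoxin without being infected, so meaningful contamination would lift the uninfected curve too.

After correction for any colour or turbidity in the cell-free wells, a rising infected curve beside a flat uninfected one can therefore be read as the oil enhancing nitric oxide production specifically in parasitised cultures.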